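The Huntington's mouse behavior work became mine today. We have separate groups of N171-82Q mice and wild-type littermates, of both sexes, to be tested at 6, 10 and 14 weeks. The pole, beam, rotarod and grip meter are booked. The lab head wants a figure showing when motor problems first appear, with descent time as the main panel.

The standard move would be to call onset the first age at which mutants are slower. That could date it weeks too late, because impaired mice can finish sooner. N171-82Q mice can descend faster at 6 and 10 weeks, with males turning slow by 14. BACHD mice can stay fast on pole and beam from 2 to 12 months. Both have rotarod deficits. Sliding or poor braking might explain the speed, but that is untested.

So I predict fast descents early and slow ones in the oldest males. These directions rest on one laboratory, and others' results vary, so I need to check them here.

1. I will pilot both tasks with spare animals and make all comparisons two-sided.
2. I will place mice head-up on a rough rod, 15 mm wide and 80 cm long. They get a training day, then five trials the next day, at least 30 minutes apart.
3. From video, I will score starting latency, turning time and total time, and count slides, falls and beam slips. Without these counts I cannot interpret the figure.
4. I will average each mouse's four shortest trials. Since that may reward sliding, I will also analyze only controlled descents and give exclusions by genotype.
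5. To check the influence of size, I will rerun the comparison with mutants within two standard deviations of mean wild-type weight.
6. I will set the times against rotarod performance, slips, climbing frequency and grip strength per gram of body weight, keeping the sexes separate.

The figure will show errors directly beneath times at each age. If six-week-old mutants come down quickly but slide more, I will treat that as early impairment. If times match at some age, I will look at errors before calling it normal, since the mice could be passing from fast to slow.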